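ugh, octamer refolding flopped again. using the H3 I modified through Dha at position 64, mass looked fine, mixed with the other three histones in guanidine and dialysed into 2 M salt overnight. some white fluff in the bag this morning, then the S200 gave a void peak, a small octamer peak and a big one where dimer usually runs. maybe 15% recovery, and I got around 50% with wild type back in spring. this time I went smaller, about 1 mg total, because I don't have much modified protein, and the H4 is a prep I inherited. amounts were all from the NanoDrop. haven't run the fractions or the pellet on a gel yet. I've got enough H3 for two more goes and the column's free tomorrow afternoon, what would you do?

I'd run the gel before spending any more H3. My bet is that you were short of good H4, leaving spare H2A/H2B as dimer and unpartnered H3 as fluff. Histones absorb weakly, so DNA or other proteins in an inherited prep easily inflate the NanoDrop reading.

Put all four stocks, the pellet and the three peaks on a 15 to 18% gel, with a trusted histone as a standard. If the H4 is weak or clipped, or its A260/A280 is well above 0.7, replace it. If the stocks match but H3 and H4 both precipitated, suspect incomplete unfolding or the modification, since position 64 is in the histone fold. Small scale costs recovery too, but doesn't explain the excess dimer.

Tonight, set up 1 mg with wild-type H3 and the best H4 you have. Unfold for an hour in 6 to 7 M guanidine with 10 mM fresh DTT, spin, and measure using each histone's extinction coefficient, checked against the gel. Mix equimolar at 1 mg/mL and dialyse cold in a small device against three changes of 2 M salt buffer.

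If tomorrow's column looks good, repeat with modified H3. If only that fails, use your last portion to refold H3/H4 tetramer and add dimers during nucleosome assembly. Keep today's octamer peak too, as 150 µg covers several small reconstitutions.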